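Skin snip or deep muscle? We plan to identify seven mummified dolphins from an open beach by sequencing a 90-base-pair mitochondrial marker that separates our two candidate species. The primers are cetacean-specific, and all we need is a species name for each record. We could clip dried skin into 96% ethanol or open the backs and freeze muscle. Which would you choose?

Best answer: Many people would worry about bacterial DNA, but your specific primers deal with that. You are, though, considering the weathered exterior of a specimen, where long molecules tend to break even while remaining plentiful. In mummified dolphins, skin can give more DNA but shorter fragments than frozen muscle, probably through exposure. Reports are mixed, so someone needing long fragments should freeze extra deep muscle at −20 °C and compare the tissues on a gel.

For that difference to matter, however, the answer has to depend on fragment length. Your target is just 90 base pairs, a size suited to degraded material, and it occurs in many copies per cell. Your skin DNA may well be more broken, but breaks on either side of the marker cannot change which species it matches.

Clip the skin into ethanol, digest it overnight and run your usual PCR. You have no need to open the carcasses.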